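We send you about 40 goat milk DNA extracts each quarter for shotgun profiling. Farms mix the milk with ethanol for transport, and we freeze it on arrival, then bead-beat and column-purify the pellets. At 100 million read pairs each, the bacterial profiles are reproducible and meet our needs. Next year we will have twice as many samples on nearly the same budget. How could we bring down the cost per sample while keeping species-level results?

The largest saving is likely to come from removing goat DNA so that you can sequence less deeply. Check the fraction mapping to goat, since milk DNA is often over 90% host. Going from 95% to 75% host gives the same number of nonhost reads from a fifth of the sequencing.

You can test how much depth you need for free. Subsample existing datasets to 50, 25 and 10 million pairs before host removal, rerun your pipeline, and check the species you care about, especially in samples with the fewest bacterial reads. If 50 million holds up, sequencing cost per sample roughly halves even without depletion, although library costs remain.

Depletion lyses host cells and digests their DNA before the bacteria are opened, and it can still work on milk frozen in ethanol. Pellet the equivalent of 1 mL of milk at 16,000 × g, remove the supernatant thoroughly, resuspend in 200 µL of PBS, and follow the HostZERO protocol, depleting before bead beating. Expect low yields.

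Pilot this on about ten split milks against your current method, comparing profiles and total cost. Not every species may tolerate ethanol equally, and depletion can reduce staphylococci and rare taxa, shifting results relative to earlier years. Sequence blanks for each kit, because reagent DNA can mimic gains in groups such as Pseudomonadaceae. If important species drop out and farms can ship chilled milk without ethanol within about a day, try depleting it before freezing.

If depletion doesn't pay off, sequence everything shallowly and top up only the samples that need it. Either way, ask about pricing for larger batches. Full-length 16S is a cheaper fallback that resolves many species, but it misses some close relatives and won't compare directly with your existing profiles.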